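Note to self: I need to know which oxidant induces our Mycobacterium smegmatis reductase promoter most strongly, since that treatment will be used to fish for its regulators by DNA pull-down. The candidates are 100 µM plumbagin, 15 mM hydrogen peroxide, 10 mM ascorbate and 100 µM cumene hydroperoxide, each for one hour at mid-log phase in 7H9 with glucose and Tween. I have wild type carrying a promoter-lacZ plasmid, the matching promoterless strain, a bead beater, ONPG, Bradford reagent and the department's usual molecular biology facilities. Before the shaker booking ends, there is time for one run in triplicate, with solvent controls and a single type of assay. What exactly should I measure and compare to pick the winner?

You want the treatment that most strongly activates transcription, since you will be fishing for proteins that bind the promoter. The ONPG assay sits several steps downstream. It needs the cells to translate lacZ and keep the enzyme active while the oxidant is present.

Consider what else these treatments do. Peroxide at 15 mM is a heavy dose, and your medium as described has no catalase supplement. It could stall translation and damage proteins even while the promoter is firing. Ascorbate can generate oxidants with the iron and copper in 7H9, while plumbagin drains reducing power and reacts with thiols. Cumene hydroperoxide attacks lipids, but at a far lower dose. These burdens are unequal, so the strongest inducer could give the weakest enzyme signal.

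Your controls would not reveal that. The promoterless strain measures background, and Bradford measures mostly protein made before treatment. Neither tells you how efficiently new message became active enzyme. Measuring RNA avoids that step, and your bead beater and departmental facilities should make it practical.

Other worries are smaller. Plumbagin's color should disappear during extraction, solvent effects are covered by your controls, and Tween is present throughout. Transcript stability could vary, and an early pulse could fade, but one hour is the condition that you intend to use. Extra promoter copies on the plasmid could soak up a regulator, which you can avoid by reading the chromosomal gene in the promoterless strain.

I would therefore run RT-qPCR for the native reductase transcript in that strain, using three independent cultures per treatment and solvent control. Stabilize the RNA immediately at one hour, bead beat, treat with DNase and reverse transcribe with random primers. Normalize to 16S rRNA, and choose the largest mean fold increase over the matching solvent. Check RNA integrity and include reactions without reverse transcriptase. I am fairly confident that this will rank the treatments more faithfully than ONPG, although distortion of the enzyme readout remains a risk that I have only reasoned out.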